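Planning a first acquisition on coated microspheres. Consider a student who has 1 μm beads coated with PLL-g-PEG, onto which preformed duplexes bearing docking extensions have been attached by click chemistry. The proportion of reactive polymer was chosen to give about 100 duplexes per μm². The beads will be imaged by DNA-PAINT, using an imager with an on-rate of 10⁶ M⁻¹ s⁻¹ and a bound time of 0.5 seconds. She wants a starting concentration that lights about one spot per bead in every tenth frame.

The designed density is a reasonable starting point. Thousandfold shortfalls in accessible sites can arise when streptavidin beads are saturated with linker and hybridized afterward. These beads carry preformed duplexes clicked onto a polymer, a preparation that gives roughly the expected numbers, although the evidence is limited.

Multiplying density by area, πd², gives N ≈ 300 sites. The mean number of bound imagers is approximately N × k_on × c × bound time. Setting this to 0.1 gives c ≈ 700 pM. The student should start there and check the blinking in a short preview.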